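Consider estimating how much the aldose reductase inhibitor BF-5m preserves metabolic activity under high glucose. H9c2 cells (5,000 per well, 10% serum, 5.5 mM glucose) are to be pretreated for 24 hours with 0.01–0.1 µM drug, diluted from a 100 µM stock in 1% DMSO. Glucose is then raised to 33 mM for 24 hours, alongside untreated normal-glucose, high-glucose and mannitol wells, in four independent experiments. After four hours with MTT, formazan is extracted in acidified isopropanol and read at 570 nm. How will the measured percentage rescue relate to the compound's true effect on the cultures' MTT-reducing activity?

I start with the calculation: rescue is the drug-treated signal minus the high-glucose signal, divided by the normal-glucose signal minus the high-glucose signal. A shared blank subtracts out and a shared extraction efficiency divides out, so I need something that differs between wells.

DMSO does, because the controls are untreated. But the stock contains only 1%, and it is diluted 1,000- to 10,000-fold, leaving 0.001–0.0001%. Even the top dose is roughly a hundredfold below the 0.1% routinely tolerated. At about 140 µM, it would also add little radical scavenging beside the glucose, amino acids and serum already present. I would not expect measurable harm or protection.

Could the healthier wells saturate the assay, so that the scaling fails to cancel? Starting from 5,000 cells, I estimate roughly 15,000–30,000 at reading. That should ordinarily leave MTT in excess and absorbance within range. Mild curvature would have little effect on a value interpolated between two nearby controls.

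The drug could also change cell number or spare NADPH by inhibiting aldose reductase, raising formazan without preventing any deaths. That would matter for a survival claim, but both are real changes in the cultures' MTT-reducing activity. Drug-treated and high-glucose wells also share the same glucose and osmolarity, with mannitol indicating how much of the deficit is osmotic.

I therefore expect the measured percentage rescue to track the true effect on MTT-reducing activity, without appreciable systematic inflation or underestimation, provided high glucose produces a clear deficit. For example, signals of 100, 60 and 80 for normal glucose, high glucose and drug would mean that about half the lost activity was restored.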